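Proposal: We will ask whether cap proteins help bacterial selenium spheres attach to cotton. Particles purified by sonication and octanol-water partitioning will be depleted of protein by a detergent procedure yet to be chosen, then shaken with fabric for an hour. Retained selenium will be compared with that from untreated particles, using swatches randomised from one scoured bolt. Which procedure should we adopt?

Review: Variation in the cloth would be most readers' first objection, and randomising from one bolt answers it. The harder problem is changing one property of a coating that also governs dispersion. Removal and destabilisation need not rise together, so picking the softest reagent doesn't isolate either. Cotton could trap clumps mechanically, raising retention and suggesting that proteins hinder attachment, even if hardly any had been removed.

That is a real risk with 2% Triton X-100 (27°C, 20 minutes). It usually removes little protein from the lipid-rich cap, but can aggregate the spheres more than boiling 10% SDS, which removes most. SDS is the better candidate here, although its effect on diameter runs from negligible to stepwise growth, even in a single strain. The reason is unknown, and other groups' results are mixed, so confirm the behaviour locally.

Pilot Triton alongside 10% SDS boiled for 0, 10 and 30 minutes, with an untreated control and two water washes throughout. Quantify protein, lipid and carbohydrate on the particles. Make separate measurements of diameter and zeta potential, backed by electron microscopy, and adopt the condition that removes substantial protein with the least clustering.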